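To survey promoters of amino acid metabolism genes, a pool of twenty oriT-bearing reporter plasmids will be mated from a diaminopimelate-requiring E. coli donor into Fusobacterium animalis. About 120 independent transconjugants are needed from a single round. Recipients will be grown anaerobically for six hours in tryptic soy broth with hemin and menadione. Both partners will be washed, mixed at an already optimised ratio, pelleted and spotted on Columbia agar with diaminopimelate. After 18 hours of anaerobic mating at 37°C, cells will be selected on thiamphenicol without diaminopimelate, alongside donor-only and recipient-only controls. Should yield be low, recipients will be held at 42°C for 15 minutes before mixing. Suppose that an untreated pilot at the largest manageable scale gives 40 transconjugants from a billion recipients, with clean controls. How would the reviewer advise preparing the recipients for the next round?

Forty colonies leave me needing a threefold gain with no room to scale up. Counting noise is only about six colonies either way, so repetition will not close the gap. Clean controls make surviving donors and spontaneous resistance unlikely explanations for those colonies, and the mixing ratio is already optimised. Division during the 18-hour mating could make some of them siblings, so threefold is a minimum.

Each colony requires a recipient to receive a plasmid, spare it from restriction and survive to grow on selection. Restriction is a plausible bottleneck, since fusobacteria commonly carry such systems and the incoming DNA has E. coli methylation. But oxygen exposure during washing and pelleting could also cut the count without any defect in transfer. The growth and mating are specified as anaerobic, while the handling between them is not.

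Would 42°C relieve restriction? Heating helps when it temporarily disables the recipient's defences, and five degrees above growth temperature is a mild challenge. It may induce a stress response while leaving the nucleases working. Is heat even the right kind of stress for this organism? I cannot work that out from the colony count, but experimental results in F. animalis point elsewhere. The 42°C step generally brings no clear gain, while a short ethanol exposure can give about four times as many transconjugants per recipient. The mechanism is unsettled and the evidence covers few conditions, so this strain may respond differently. A fourfold gain would turn 40 colonies into about 160, leaving a modest allowance for siblings, but losing half the cells would bring that down to 80.

I would advise dropping the heat fallback and exposing the washed recipients alone to 12% (vol/vol) ethanol for 15 minutes, then washing it out before mixing at the established ratio. I would do that handling anaerobically in reduced medium, so that the extra wash adds no oxygen damage. I would also try it first on half of a split culture, counting viable cells and total colonies against the untreated half, and shorten the exposure if killing eats up the gain.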